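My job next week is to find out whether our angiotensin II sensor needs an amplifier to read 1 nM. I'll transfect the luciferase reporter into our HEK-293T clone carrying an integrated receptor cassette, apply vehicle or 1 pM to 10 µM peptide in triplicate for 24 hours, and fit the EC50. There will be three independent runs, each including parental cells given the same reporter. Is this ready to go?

A response that bypasses our receptor is the obvious concern, but the parental cells would reveal it.

What catches my eye is that a design decision rests on a transient transfection. Plasmids land very unevenly among cells, which is probably why co-transfecting receptor and reporter can make this sensor seem over a hundred times less sensitive than it is once stable. That could sell me an amplifier I don't need.

For that to happen, though, the receptor has to arrive with the transfected DNA. Mine is in the genome, inherited from one founding cell. Only the reporter is transient, and with this receptor integrated, the EC50 is about the same whether the reporter is integrated or not.

I'll run the plan as written and decide on the amplifier from the response around 1 nM.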